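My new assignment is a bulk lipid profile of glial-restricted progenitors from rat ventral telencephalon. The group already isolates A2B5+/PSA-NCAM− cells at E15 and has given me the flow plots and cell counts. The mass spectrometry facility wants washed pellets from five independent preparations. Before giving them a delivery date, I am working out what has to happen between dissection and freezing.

Those plots can't tell me whose membranes I would be extracting. In dorsal telencephalon, something like four out of five cells with this phenotype are postmitotic neurons, and sorting harder keeps them. I need my own figure for ventral tissue.

After PSA-NCAM depletion and A2B5 selection, I'll stain a sample for βIII-tubulin. Total cells times the negative fraction estimates my progenitor yield. If there are no neurons, I can pellet fresh cells.

If there are, the essential job is a week of selective growth, which works for ventral cells too. I'll use fibronectin/laminin at 37°C, with serum-free DMEM/F12, N2-type supplements and 10 ng/mL bFGF. I'll passage twice and pour off unattached cells. Neurons hold on weakly and die in this medium. Serum would induce astrocytes, and replacing bFGF with PDGF-AA would preserve neurons while losing the progenitors.

Next I'll score 300 cells in a sister dish for βIII-tubulin. Finding none means less than about 1% contamination with 95% confidence. Any positives may call for another passage.

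For identity, I want A2B5, nestin and Sox2 present, with Olig2, PDGFRα, NG2, O4, CD44 and GFAP absent. Stem cells could pass that test, so I also need six-day differentiations. PDGF-AA at 1 ng/mL with T3 and T4 at about 45–50 nM each should give GalC+ oligodendrocytes, and 2% fetal bovine serum should give GFAP+ astrocytes. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons from unsorted controls only.

Then I can rinse and collect for extraction, matching days and passages across all five preparations. The method has little replication behind it, so my checks matter. Retained antigens also don't guarantee unchanged lipids. I'll report the pellets as culture-expanded, and I won't read a comparison with fresh pellets as a pure culture effect, since the cell mixture changes too.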